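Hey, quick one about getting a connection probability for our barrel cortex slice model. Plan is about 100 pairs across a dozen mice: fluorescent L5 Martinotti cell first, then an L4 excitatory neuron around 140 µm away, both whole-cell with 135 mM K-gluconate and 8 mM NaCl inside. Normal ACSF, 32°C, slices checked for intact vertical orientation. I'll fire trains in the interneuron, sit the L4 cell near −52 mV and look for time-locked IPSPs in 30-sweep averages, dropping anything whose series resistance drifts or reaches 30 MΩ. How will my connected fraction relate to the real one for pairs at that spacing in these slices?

I'll start with whether a real connection could go unseen because the chloride driving force is too small. With about 8 mM chloride inside and roughly 130 mM outside, the reversal potential at 32°C is near −73 mV. Sitting at −52 mV gives about 20 mV of hyperpolarising drive. If that voltage is an uncorrected reading, the gluconate junction potential of roughly 14 mV would take a good part of it, so I'd make sure it is the true membrane potential.

Is 20 mV enough? A weak synapse of roughly 0.2 nS would pass 4 pA, which in a compact L4 neuron with an input resistance of a few hundred megohms should give a few tenths of a millivolt. Averaging 30 sweeps cuts noise about 5.5-fold, to perhaps 0.03–0.05 mV, and trains add summation and repeated chances for release. To bias the fraction substantially, many connections would have to be several times weaker than that already weak example, which seems unlikely.

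I also wonder about dendritic filtering, because Martinotti cells contact dendrites. That matters for the distant tufts of large pyramidal neurons, but L4 cells are electrically fairly compact, and slow, summed IPSPs survive the trip to the soma reasonably well. Severed axons would lower connectivity relative to the intact brain, but the question is about pairs in these slices, where a cut connection really is absent.

So I expect your connected fraction to be a good estimate of the real one at that spacing in these slices, with at most a small undercount of the very weakest synapses. Sampling error should matter more: with 100 pairs, the 95% interval is roughly ±6 percentage points at 10% connectivity and ±9 at 30%. If you find very few connections, I'd read that as sparse connectivity and use it in the slice model.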